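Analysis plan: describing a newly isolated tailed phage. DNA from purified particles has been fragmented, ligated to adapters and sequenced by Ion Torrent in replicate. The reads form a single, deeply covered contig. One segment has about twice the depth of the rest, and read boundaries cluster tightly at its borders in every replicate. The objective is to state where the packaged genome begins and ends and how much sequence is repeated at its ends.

Read edges and coverage both describe only the DNA that entered the library. If terminal DNA is underrepresented, they shift inward together, and replicates can repeat the shift. Either end may thus fall about 75 bp short while the other is exact. Evidence for that size is limited, so we will measure each end independently.

After confirming that reads bridge the contig ends, we will scan the ratio of downstream to upstream mean coverage in 100 bp windows. Boundaries require a maximum above 1.8 and a subsequent minimum below 1/1.8, each with one window above 1.8 times the genome average. The strongest neighboring edge peaks become candidates.

We will then Sanger-sequence virion DNA well past both candidates, using outward primers set 150–250 bp within the repeat. Each terminus is the base preceding the untemplated A where signal falls by about half. These positions will define the repeat length.

Without those traces, we will report approximate, unadjusted ends that could lie roughly 75 bp or more further out, and a likely minimum repeat length.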